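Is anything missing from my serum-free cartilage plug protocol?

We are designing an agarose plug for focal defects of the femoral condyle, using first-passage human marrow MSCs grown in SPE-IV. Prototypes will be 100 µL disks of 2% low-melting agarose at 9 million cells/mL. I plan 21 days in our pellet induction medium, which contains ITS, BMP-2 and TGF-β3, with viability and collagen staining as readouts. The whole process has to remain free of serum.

You are moving SPE-IV-expanded cells out of pellets without changing their medium, and in agarose that medium won't keep them alive. Chondrocytes do appear to survive in it, so chondrocyte plugs are a poor guide.

Include 5% SPE-IV as soon as the cells are embedded. You get good viability at day 10, the cells still differentiate, and the process stays serum-free. The full formulation is high-glucose DMEM with 5% SPE-IV, 1% ITS, 50 ng/mL BMP-2, 10 ng/mL TGF-β3, 100 nM dexamethasone, 50 µg/mL ascorbate-2-phosphate, 1 mM sodium pyruvate and 1% penicillin/streptomycin. Replace it on each of the first three days, then at intervals of two to four days.

Two things matter for an implant. At day 21, most live recovered cells contain procollagen IIB, but the gel shows no extracellular type II collagen, so don't count on a cartilage matrix. Also, expect about half the cells digested out at that point to be dead, whether from the digestion or from late death in culture. Build your prototypes with the 5% supplement throughout, and score their survival in whole plugs.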